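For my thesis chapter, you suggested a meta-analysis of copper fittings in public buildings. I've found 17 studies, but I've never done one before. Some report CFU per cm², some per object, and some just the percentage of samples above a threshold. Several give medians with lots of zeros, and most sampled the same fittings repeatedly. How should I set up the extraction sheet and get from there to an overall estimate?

Use one row per copper versus control comparison, recording study, setting, fitting, alloy, cleaning, sampling method, units, detection limit, numbers of fittings and samples, results as reported, and risk of bias.

Make the log ratio of copper to control counts your main effect, since units cancel when areas match. Sampling method may not cancel: contact plates can make copper look much less effective than swabs or sponges do, probably by reviving injured cells. The gap on real fittings is uncertain, so estimate the two groups separately and compare.

Keep geometric and arithmetic means apart, and pool threshold data separately as risk ratios. Don't convert zero-heavy medians; request raw data or tabulate them.

Repeated swabs aren't independent, so divide sample sizes by 1 + (m − 1) × ICC, where m is samples per fitting, trying intraclass correlations (ICC) of 0.1 and 0.5.

Within each method group, combine to one effect per study, then use R's metafor for a random-effects model (REML, Knapp-Hartung), forest plot and prediction interval. Pilot the sheet on three studies first.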